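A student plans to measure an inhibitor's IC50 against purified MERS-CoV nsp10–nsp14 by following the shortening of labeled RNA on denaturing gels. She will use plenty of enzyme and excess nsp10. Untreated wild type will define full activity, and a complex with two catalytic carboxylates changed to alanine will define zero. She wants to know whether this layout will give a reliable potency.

**1. Can she assume that the mutant lane represents zero?**

No. The corresponding SARS-CoV-2 mutant, D90A/E92A, gives a slow, nsp10-dependent signal on 2-aminopurine RNA in one preparation at least, although other laboratories detect no activity by FRET or gels. That is a reason to test her MERS-CoV protein, particularly at generous concentrations. Counting real cleavage as zero would exaggerate inhibition.

**2. Which lanes should she run first?**

She needs RNA without enzyme, each separately purified subunit alone, mutant plus nsp10, and wild type plus nsp10. Concentrations should match, and sampling should continue long after wild type finishes. If a lone subunit cuts about as much as the mutant mixture, she should suspect RNase and repurify. If cutting requires both, mutant catalysis is likely, but trace wild type would look identical. She should then retest with fresh protein made on equipment that has never handled wild type.

**3. What should anchor her inhibition curve?**

The mutant qualifies as an inactive control only if its mixture matches the RNA-only lane, with diluted wild type establishing the detection limit. She should set zero from the RNA-only lane and quantify the mutant as another sample.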